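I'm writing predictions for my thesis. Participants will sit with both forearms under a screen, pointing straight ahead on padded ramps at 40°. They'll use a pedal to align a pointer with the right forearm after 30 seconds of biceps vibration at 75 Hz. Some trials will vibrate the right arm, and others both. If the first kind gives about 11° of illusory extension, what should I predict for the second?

**Best answer:** Your conditions differ only in something that nobody is asked to report, but it happens to a matching body part held in a matching position. Perception often takes a neighbour as a reference. Where it does, shifting the reference changes the report, even though the target's own input stays the same.

Here the left arm is probably such a reference. Vibrating only the right biceps signals both "this muscle is longer" and "it is longer than its partner". Vibrating both leaves just the first message, so a prediction of 11° again would be too high.

Predict about 8–9°. Even with a pointer, position sense in one hidden arm is influenced by the other, and with parallel forearms the second vibrator cuts the extension illusion by about 2–3°. That is a rough guide, with little evidence behind it.

To test the prediction, make the left ramp swivel outward by about 90° while keeping its 40° slope. Cross the two postures with left vibration on or off, always vibrating the right arm. Randomise at least three repeats of each condition, and let baselines recover between them. With the ramp turned out, the one-arm and two-arm illusions should come within about half a degree of each other.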